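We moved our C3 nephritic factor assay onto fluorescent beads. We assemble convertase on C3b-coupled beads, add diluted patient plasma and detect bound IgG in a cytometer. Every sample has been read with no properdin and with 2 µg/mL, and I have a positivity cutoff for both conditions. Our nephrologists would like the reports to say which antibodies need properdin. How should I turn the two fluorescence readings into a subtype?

**Best answer:** Report both readings as "subtype undetermined", and assign the subtype from convertase stabilization with and without properdin. Beads measure binding, and an antibody that stabilizes in serum only when properdin is blocked often still binds above cutoff at 2 µg/mL. You would mistake it for an independent antibody.

Mix patient and normal serum equally, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis separately. Run time courses with and without a properdin inhibitor, scoring each once its control lysis reaches background. Divide by lysis in matching pooled normal serum. A ratio is positive above that condition's healthy donor mean plus three standard deviations.

Activity only with properdin means dependent, activity either way means independent, and activity only without it means inhibited. Confirm with purified immunoglobulin.

For support, titrate properdin on the beads, using zero, 0.5–4 µg/mL and preferably higher. Independent antibodies lose signal too, so compare the concentration that halves background-corrected binding with that of functionally typed references. Inhibited antibodies should need less, but no threshold is validated.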